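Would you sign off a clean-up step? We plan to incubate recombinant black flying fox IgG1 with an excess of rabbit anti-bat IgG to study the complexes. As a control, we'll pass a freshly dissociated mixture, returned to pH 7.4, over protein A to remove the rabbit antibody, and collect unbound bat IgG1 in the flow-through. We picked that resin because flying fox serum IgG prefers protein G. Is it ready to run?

This separation depends on one molecule failing to bind, and the evidence for that comes from a mixed population. Weak binding by a population never guarantees weak binding by each member, since good binders can be hidden among poor ones.

Your population is serum IgG and your member is IgG1. If the column retains it, the fraction you collect will be depleted, and you could wrongly decide that the rabbit antibody had never let go.

That is what you should expect. Recombinant black flying fox IgG1 is captured by protein A as well as protein G, whatever serum does. A mixture of subclasses is the suggested reason for the difference, but remains untested. Predict binding from the construct's own subclass and Fc contact residues.

Drop this step, and don't substitute protein G, which also binds both antibodies. Instead, immobilise the rabbit antibody covalently on beads, so that the bat IgG1 can be released and collected alone. For the untreated control, set aside some bat IgG1 before mixing. To confirm the problem cheaply, pass that antibody alone over protein A, where its heavy chain should turn up in the pH 3.0 eluate.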